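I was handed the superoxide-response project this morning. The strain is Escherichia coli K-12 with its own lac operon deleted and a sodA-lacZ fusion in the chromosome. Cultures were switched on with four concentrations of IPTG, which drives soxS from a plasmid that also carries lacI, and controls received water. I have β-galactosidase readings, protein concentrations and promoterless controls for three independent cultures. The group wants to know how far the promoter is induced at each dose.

I should use the ordinary ratio of treated to control specific activity. The mention of superoxide made me pause, because that ratio can mislead when cells receive oxidants such as plumbagin or hydrogen peroxide. Those can damage β-galactosidase and hide a different share of the induction for each agent. I would then compare by mRNA, and test each agent on preformed enzyme and an unregulated fusion before believing the activities.

These cultures received only IPTG. The response was switched on by making its activator directly, and IPTG neither oxidizes nor inactivates the reporter. The promoter's usual role in oxidative stress does not put the enzyme at risk, so I have no reason to add those tests.

I will divide each activity by its protein content, subtract the matching promoterless background, and divide the result by the corresponding value for the water control from the same culture. Then I will plot fold induction against IPTG concentration, showing all three replicates, and state the sampling time in the legend.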